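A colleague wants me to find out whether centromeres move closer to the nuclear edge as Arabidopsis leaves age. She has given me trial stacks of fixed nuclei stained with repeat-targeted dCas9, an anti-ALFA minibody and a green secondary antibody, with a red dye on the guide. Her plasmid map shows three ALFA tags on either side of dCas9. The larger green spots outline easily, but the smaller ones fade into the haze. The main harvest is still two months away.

My distances will describe only the spots I can detect. If small foci drop out more often at one age, I could mistake that loss for movement. Smoothing the images would be quick, but it cannot supply missing signal, so I should improve the stain before the harvest.

The biggest gain available in the construct is to go to six tags on each side. Minibody plus secondary antibody gives nearly proportional returns from three to twelve total copies, so I expect foci about twice as bright. Doubling again to twelve per side would leave me with poorer labelling and more haze. I will include five-residue glycine-serine linkers to follow the established layout, though they add no measurable brightness themselves.

The evidence behind this is slim, so I will try both proteins at the same concentration on young and old leaves. In 25 to 50 nuclei per group, I will divide green focus intensity by red after subtracting each channel's nuclear background. I will also look at raw brightness, since a good ratio can conceal weak binding. Once small foci are reliably detected at both ages, I can measure their distances to the DAPI boundary.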